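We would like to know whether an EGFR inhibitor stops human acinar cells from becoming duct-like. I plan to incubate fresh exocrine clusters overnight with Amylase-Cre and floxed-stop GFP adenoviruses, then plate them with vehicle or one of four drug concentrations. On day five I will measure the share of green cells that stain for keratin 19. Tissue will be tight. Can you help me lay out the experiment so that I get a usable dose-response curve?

Do the overnight virus step at 4°C. Each point on your curve is a proportion of the green cells, so its precision depends on how many you label. Exposing these clusters overnight at the customary 37°C leaves fewer labelled cells after warm plating.

Treat the fresh clusters as one pool, adding each adenovirus at a multiplicity of infection of 100, and refrigerate until morning. Carry a separate portion with only the reporter through the same steps. Wash, distribute directly into tissue culture plates, and add drug or vehicle to replicate wells. Then culture for five days at 37°C, since hardly any GFP appears without rewarming. Keep the full night and the immediate plating, because the advantage isn't established for cells left in suspension.

When sizing the wells, allow for slightly fewer than one cell in three being labelled. Expect the vehicle-treated cells to become duct-like, and compare each dose with them by dividing double-positive cells by all GFP-positive cells. Resolve any reporter-only fluorescence before interpreting that ratio. Run all five conditions from the same cold-transduced pool.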